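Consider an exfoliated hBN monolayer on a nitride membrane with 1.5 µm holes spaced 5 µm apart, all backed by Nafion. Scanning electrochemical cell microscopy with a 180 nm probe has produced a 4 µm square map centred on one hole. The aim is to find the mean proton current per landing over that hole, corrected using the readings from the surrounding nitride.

Subtracting the whole nitride average could remove real signal. Protons crossing supported hBN can reach Nafion beneath wrinkles, probably through water. If a fraction f of supported pixels carries extra mean current w above baseline b, their overall mean is (1 − f)b + f(b + w) = b + fw. The correction therefore overshoots by fw.

Evidence is too scant to predict w, so make f zero. Map ridges by atomic force microscopy after coating, trace them to this hole or its neighbours, and measure b on flat support away from ridges and rims. Report connected activity separately, and investigate unconnected activity for leakage.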